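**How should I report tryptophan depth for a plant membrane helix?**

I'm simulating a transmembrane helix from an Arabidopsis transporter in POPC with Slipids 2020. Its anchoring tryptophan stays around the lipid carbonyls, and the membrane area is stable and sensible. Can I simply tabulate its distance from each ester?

Validate those reference points first. The 2020 version gains headgroup accuracy but distorts sn-1, leaving the esters level. Area won't reveal this.

Simulate peptide-free POPC with both versions. Confirm that the sn-1 ester is deeper than sn-2 by more than the block-averaged uncertainty. Then check each chain against NMR, hydrogen by hydrogen, with S = ⟨3cos²θ − 1⟩/2 (θ is the C–H angle to the normal). Same-carbon gaps over 0.02 at sn-1 C2 or C3 are warnings.

Original Slipids should win. Whether your tryptophan shifts is unknown, so run the helix with each.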